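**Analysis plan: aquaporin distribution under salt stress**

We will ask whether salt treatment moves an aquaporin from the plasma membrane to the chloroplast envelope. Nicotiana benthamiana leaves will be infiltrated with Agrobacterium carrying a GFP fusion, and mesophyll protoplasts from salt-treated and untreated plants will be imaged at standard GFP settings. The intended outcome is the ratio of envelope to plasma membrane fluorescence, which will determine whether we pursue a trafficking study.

Before calculating any ratio, we will establish that its numerator contains GFP. Chloroplasts in these protoplasts can show an intrinsic green rim resembling envelope labeling. Because stress can change autofluorescence, a salt effect on that rim could be mistaken for protein movement.

Each treatment will have its own GFP-free controls, infiltrated with Agrobacterium and handled identically. Many cells from two preparations will be imaged at fixed settings. We will not correct the data by subtracting the red channel, since chlorophyll bleed-through is an untested explanation for the rim.

Where expressing rims far exceed their controls, standard images will be retained. Elsewhere, we will use fluorescence lifetime imaging to seek a component matching plasma membrane GFP. In either case, markers must place the signal on the envelope, distinct from adjacent cytosol and membranes.

Ratios will use only signal attributable to GFP, meaning the excess over matched background or the GFP lifetime component, with one approach applied across treatments. Conditions lacking that component will be recorded as having no detectable envelope GFP. The trafficking study will proceed only if verified envelope signal rises with salt.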